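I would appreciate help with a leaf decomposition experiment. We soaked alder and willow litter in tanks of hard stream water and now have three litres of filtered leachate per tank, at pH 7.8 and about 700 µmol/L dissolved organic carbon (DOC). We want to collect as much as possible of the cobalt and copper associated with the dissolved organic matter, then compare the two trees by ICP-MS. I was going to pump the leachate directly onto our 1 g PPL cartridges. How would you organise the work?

I would acidify the leachate to pH 2 first. At pH 7.8, most of its organic acids are charged, so direct pumping would wash much of your target through the sorbent. Protonation costs you some complexes but captures far more organic matter. In river water, the balance is about four times the carbon, four times the cobalt and twice the copper.

Leaf leachate may behave differently, so begin by extracting one representative batch in replicate at pH 2 and at pH 7.8, with blanks. For each element, use metal yield ratio = carbon yield ratio × fold change in extract metal/carbon. Acidification pays whenever the product exceeds one. If carbon quadruples, metal per carbon would have to fall to a quarter to cancel the gain.

Run the acidified extractions as follows.

1. Save filtrate from every tank for DOC and total dissolved metals.
2. Bring one litre to pH 2 using trace-metal-grade HCl. Measure the pH, because hard water consumes acid.
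3. Prepare a cartridge with methanol and then 0.01 M HCl.
4. Pump the litre through slowly. It holds 0.7 mmol carbon, and the ceiling is about 1 mmol per gram, so do not put all three litres on one cartridge.
5. Follow with two cartridge volumes of 0.01 M HCl and dry the bed with nitrogen.
6. Collect the extract in at least 5 mL methanol, determining its volume by weight.
7. Take a portion to complete dryness, add 1 M nitric acid with a rhodium internal standard, and sonicate for 10–15 minutes before ICP-MS.

Divide blank-corrected extracted metal by the dissolved metal loaded to obtain recovery, and do not be surprised by a tenth or less. If your totals involve chelating resin, UV-digest first to avoid missing most of the cobalt.

Compare the trees on metal extractable by PPL at pH 2. Acid can move metals between ligands, so any claim about native complexes would also need inorganic spike tests and natural-pH extracts.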